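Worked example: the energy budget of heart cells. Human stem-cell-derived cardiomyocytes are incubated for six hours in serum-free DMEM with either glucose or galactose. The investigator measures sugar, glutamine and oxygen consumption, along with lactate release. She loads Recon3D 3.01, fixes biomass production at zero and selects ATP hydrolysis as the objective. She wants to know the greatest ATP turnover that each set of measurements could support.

Recon3D 3.01 needs an acyl-CoA pooling repair when it must grow without lipids, because it cannot synthesise the generic Rtotal groups in biomass phospholipids. Here no biomass is required, and obtaining ATP from sugars and glutamine does not involve those groups. The ordinary setup is therefore appropriate.

Close sinks and demands, keeping the ATP hydrolysis objective open. Permit uptake only of medium components and oxygen, apply the measured rates, and maximise ATP turnover for each sugar. As usual, confirm that the model yields no ATP when all uptake is closed.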